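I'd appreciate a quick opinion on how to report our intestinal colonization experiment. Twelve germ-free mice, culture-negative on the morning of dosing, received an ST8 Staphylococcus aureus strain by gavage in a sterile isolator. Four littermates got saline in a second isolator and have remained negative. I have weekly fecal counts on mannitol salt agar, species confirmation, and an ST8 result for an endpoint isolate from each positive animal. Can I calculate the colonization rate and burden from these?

Yes, those data are enough. A matching sequence type can mislead when mice already carry S. aureus, as conventionally raised commercial animals sometimes do. A resident can share the inoculum's type and be counted in its place. Your mice were germ-free and negative at dosing, so there was no resident to confuse with your strain. The negative saline group and matching ST8 results fit that reading, and finer typing would not change your answer.

Calculate CFU per gram by multiplying the colony count by the dilution factor and the total suspension volume, then dividing by the volume plated and the pellet mass in grams. For each week, report the number of positive mice out of twelve and plot individual burdens on a log scale. State your detection limit and mark samples that fall below it.

In the methods, include the baseline cultures and routine isolator sterility checks. Describe the housing too, since cagemates can reseed each other. You can then report the result as colonization of germ-free mice by the strain you administered.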